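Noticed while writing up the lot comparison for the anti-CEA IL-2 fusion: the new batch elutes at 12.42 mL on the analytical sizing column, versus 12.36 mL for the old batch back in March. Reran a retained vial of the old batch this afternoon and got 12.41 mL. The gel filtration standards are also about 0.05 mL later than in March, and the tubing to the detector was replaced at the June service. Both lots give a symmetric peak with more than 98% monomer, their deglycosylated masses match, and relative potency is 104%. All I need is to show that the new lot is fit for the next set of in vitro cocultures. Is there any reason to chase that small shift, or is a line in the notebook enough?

A line in the notebook is enough. The lots differ by only 0.01 mL on the current setup, and the old lot and standards have both moved by about 0.05 mL, which fits a little extra volume from the replacement tubing. With matching masses, over 98% monomer and 104% potency, the new lot is fit for your cocultures.

You could write: "New and retained old lots elute equivalently (12.42 and 12.41 mL). The approximately 0.05 mL shift since March is also seen in the standards and is consistent with the June tubing replacement. Both lots are over 98% monomer, deglycosylated masses match, and relative potency is 104%. New lot accepted for in vitro coculture use."

Save today's traces as the post-service reference so the next comparison doesn't raise the same question.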